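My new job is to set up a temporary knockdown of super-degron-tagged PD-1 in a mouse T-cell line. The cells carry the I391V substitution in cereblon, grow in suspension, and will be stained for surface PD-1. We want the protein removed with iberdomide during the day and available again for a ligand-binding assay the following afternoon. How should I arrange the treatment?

Tagged PD-1 is barely degraded with ordinary mouse cereblon, but our humanizing substitution deals with that. What needs thought is that the assay depends on reversing a response in a highly sensitive system. The less compound a response needs, the easier it is to overshoot, and the smaller the leftover that could sustain it after washing.

Humanized cells can be 10–100 times more sensitive to iberdomide. If I borrow a generous dose, PD-1 may still be suppressed at assay time, and I could mistake scarce receptor for poor binding.

That is only a suspicion for PD-1, but the behaviour of tagged EGFP in ordinary mouse cells is clear. Following 0.1–1 μM, it rebounds at 3 h and relapses by 6 h despite a second wash, perhaps through drug retention. Following 10 nM, which removes it almost as quickly, about 70% is back within 3 h and remains the next day.

I will therefore choose my dose by recovery as well as loss, trying 0.1, 0.3, 1, 3 and 10 nM for 6 h. Each culture gets rinsed, as does a vehicle control, and stained at 0, 3, 6 and 24 h. I want the smallest dose that removes enough PD-1 with no later retreat from its 3 h level.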